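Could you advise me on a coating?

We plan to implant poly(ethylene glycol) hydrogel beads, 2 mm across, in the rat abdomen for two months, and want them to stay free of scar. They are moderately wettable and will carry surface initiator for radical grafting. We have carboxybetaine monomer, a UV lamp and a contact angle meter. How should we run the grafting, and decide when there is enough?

You have a step that can be pushed a long way, and a handy reading that will encourage you to push it. Such steps often have a best setting partway along, beyond which a second effect takes over. Spinning blood is an example. Moderate spins remove platelets that inflate readings of the lipid sphingosine 1-phosphate, but long, hard spins nudge the reading up again, possibly by squeezing it from red cells.

If you keep grafting until water spreads flat, you may likewise pass the optimum and select your most scar-prone beads.

With phosphorylcholine brushes on hydrogel in mice, micrometre growth gives complete wetting but can greatly worsen fibrosis, probably by roughening the surface. A smooth brush of about ten units can prevent capsules while hardly altering wetting. I can only suspect the same of your materials.

Start with 500 mM monomer and 50 mM sacrificial initiator in solution. Estimate chain length as ten times the fractional conversion by NMR, and confirm grafting spectroscopically. Accept beads that are no rougher than uncoated ones, whatever their contact angle, then compare capsules against bare beads in a pilot.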